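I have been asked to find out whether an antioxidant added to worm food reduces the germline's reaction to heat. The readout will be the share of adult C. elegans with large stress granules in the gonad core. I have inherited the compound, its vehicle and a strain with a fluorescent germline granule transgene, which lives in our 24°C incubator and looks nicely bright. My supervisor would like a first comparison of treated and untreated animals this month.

The incubator is the first thing I need to change. Growing the strain warm keeps its transgene expressed, but at 24°C fewer than one animal in ten is likely to make large core granules after heating. My vehicle group would have almost nothing for the antioxidant to reduce. Oocyte granules and an hsp-16.2 reporter would still respond, so neither would warn me.

I will therefore raise every group at 20°C from hatching, with plenty of food, and log the real shelf temperature. I cannot count on a night at 20°C to reset animals that grew up warm. If the transgene fades, I will use a TIAR-1 knock-in or stain for CGH-1.

About two days after plating L1s, I will pick mid-L4s and give them another 18–20 hours at 20°C. Sealed, seeded plates from both treatments will then go into a 31°C water bath for three hours, while matching plates stay at 20°C. I need the microscope free as soon as they come out, because the granules dissolve over roughly four hours.

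Before the real run, I will fix size cutoffs using pilot images of heated and unheated worms grown at 20°C. Each core will be called large, small or none, leaving out the P granules around nuclei. Oocytes get their own column, since their granules have different requirements.

I want to see large granules in around nine in ten heated vehicle animals and in no more than about one in twenty unheated ones. If only the oocytes respond, I will check my temperature log and confirm that tiar-1 is intact before adding heat.

The evidence for this rearing effect is narrow, and its mechanism is unknown, so I could add a 24°C plate to my pilot to see it in this strain. Finally, fewer granules would not prove any change in heat protection. For that I would need to measure embryo survival.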